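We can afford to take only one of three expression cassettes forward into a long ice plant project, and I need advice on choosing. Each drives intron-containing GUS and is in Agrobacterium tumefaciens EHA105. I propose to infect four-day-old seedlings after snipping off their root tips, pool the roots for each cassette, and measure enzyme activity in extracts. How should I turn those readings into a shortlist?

Your ranking depends on sampling tissue with detectable expression, and roots could leave you comparing three background readings. For EHA105 with pBISN1, snipping the tip from an ice plant seedling of three to five days improves its chance of staining for GUS. Even so, it is mainly the cotyledons that stain, and the roots do not.

Different cassettes and an extract assay need not behave the same way, so put a small organ comparison ahead of the selection.

1. Infect one batch per cassette, keeping the seedling age and the cut the same.
2. Co-cultivate for two days, wash, and give one recovery day with timentin.
3. Sort each batch into cotyledons, hypocotyls and roots, and measure activity in equal amounts. The intron prevents surviving bacteria from contributing reporter activity.
4. Find where the signal is strongest, looking to the cotyledons first.

Do not eliminate a cassette because its root extract is negative. Run the full comparison in the organ your pilot supports, use that organ for all three cassettes, and build the shortlist from those values.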